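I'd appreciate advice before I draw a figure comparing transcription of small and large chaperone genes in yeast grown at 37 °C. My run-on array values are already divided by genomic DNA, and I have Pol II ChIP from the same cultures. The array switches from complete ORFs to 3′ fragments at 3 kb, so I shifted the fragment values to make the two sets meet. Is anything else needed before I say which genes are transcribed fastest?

Yeast run-on values fall more sharply with gene length than ChIP values do, even after DNA normalization. Your shift leaves that excess in place, flattering the small chaperones.

Go back to the unshifted, genome-wide data and z-score both assays' log2 values over shared genes. Draw lowess curves against ORF length for each assay, separately for complete ORFs and fragments. Multiply the gap (run-on curve minus ChIP curve) by the log2 run-on standard deviation, and subtract the result from each gene's log2 run-on value. Make your figure once the remaining trend tracks ChIP.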